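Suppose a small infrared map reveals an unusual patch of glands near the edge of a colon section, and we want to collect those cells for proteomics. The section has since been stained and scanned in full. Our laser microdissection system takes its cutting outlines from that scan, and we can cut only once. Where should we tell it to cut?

Locate the map by restricted mutual information before drawing any outline. Unmodified mutual information, MI, treats glands over glass as a match, even with background labeled separately, and could send your laser elsewhere.

Label background in both images, using raw spectra for the infrared, and cluster the tissue on a shared pixel scale. Maximize MI + m·log(1−α) + b·log(1 + αm/b), where b is the fraction pairing background with background, m the fraction pairing background with tissue, and α is 0.25. Keep one log base, and zero the last term whenever b is zero. Cut only after the overlaid glands agree.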